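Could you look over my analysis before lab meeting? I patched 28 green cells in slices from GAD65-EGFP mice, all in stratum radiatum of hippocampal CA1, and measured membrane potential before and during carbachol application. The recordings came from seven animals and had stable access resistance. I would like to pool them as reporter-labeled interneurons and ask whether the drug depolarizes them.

Go ahead and pool them. Fluorescence in this line becomes a poor guide to identity in the basolateral amygdala, where limited evidence suggests that about a third of green cells are principal neurons. Your cells are in hippocampus, where the line's interneuron selectivity is established, so you need no extra classification step. Subtract baseline voltage from voltage in carbachol for each cell, then estimate the mean change and its confidence interval, accounting for cells from the same mouse. Describe the sample as EGFP-positive interneurons, which here derive mainly from the caudal ganglionic eminence.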